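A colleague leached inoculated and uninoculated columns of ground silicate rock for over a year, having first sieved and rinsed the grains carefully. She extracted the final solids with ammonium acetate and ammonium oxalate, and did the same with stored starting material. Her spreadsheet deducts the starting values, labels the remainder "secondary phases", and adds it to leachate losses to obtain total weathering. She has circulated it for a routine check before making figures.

These extraction yields come from two sources: weathering products and primary rock that dissolves in the reagents. The primary contribution shrinks during leaching, probably because fines and fractured surfaces are consumed, though that mechanism is inferred. Rinsing does not prevent the decline, and fresh rock, particularly basalt, can out-yield weathered rock. Her remainder is therefore formation minus lost extractability, and can be negative even where precipitates formed.

She should make these revisions.

1. Display starting and final acetate-extractable and oxalate-extractable pools, and rename the remainder "net change in extractability".
2. Base her main conclusion on inoculated minus uninoculated pools, using replicates leached for equal times. This measures the relative effect of inoculation.
3. Replace "total weathering" with minimum release, calculated as leachate export less inputs plus biomass uptake. Her present sum lets a shrinking background cancel real dissolution.
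4. Check for an early leachate pulse consistent with that shrinkage.
5. Examine grain surfaces and compare extract ratios with primary minerals and glass. Without such evidence, secondary formation remains unresolved, and final pools only cap the secondary material recovered.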